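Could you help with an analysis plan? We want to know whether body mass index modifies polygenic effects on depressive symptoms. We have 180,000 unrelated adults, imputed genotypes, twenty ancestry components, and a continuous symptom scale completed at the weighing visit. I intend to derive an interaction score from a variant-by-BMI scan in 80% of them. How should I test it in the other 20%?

Your exposure is a heritable trait that your outcome might influence. A measurement like that can carry the outcome inside it, and so can any term you calculate from it.

Suppose that low mood changes how strongly genes affect weight. BMI then includes a genetic value multiplied by symptoms, and your scan will collect the variants concerned. Multiply the resulting score by measured BMI and you have approximately symptoms times a square, which correlates positively with symptoms. You would report that weight modifies the genetics of mood when the reverse was true. Neither replication nor robust standard errors would remove that bias.

Use a polygenic score for BMI in the product, since genotypes alone don't carry the symptom-dependent term. Standardize both traits, add an additive BMI scan in discovery, and verify that its score predicts BMI in the target set. With standardized scores, test interaction score × BMI score, retaining measured BMI, the interaction score, the additive symptom score and covariates. Redo both scans and the test with the traits swapped, correcting for two directions. A lone significant result supports its direction only if the other test had reasonable power.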